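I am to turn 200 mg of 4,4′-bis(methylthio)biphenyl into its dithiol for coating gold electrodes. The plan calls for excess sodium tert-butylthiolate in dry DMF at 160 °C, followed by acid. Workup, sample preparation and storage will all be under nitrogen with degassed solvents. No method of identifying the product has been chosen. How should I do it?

Air oxidation is the obvious worry, but handling everything under nitrogen covers that.

I am also asking a very hot nucleophile to make just one kind of cut. Aggressive reagents can remodel a molecule into something easily mistaken for the target, and this recipe can turn a bis(methylthio)biphenyl into a dibenzothiophene, one sulfur short.

What would that take? The surviving sulfur must bridge the two carbons beside the biaryl bond, which calls for the 2,2′ arrangement. My sulfurs sit at opposite ends of a rigid rod, where neither can reach the other ring.

Ordinary proton NMR will do, then. I will check that the SMe singlet has gone, that the two aromatic doublets remain, and that SH integrates to two protons against eight aromatic ones. Then I can coat the electrodes.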